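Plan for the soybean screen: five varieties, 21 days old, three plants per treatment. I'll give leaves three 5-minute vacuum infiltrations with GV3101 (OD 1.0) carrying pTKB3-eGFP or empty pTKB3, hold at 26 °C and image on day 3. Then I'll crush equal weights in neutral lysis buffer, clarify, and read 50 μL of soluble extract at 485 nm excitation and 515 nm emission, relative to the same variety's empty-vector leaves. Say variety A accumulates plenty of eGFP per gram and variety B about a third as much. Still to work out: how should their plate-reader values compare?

Crude leaf extract has some fluorescence of its own at 485/515 nm, mainly from flavins and oxidised phenolics, and three rounds of vacuum with dense Agrobacterium may add to it. Varieties can differ in both pigment content and wound response, so could that pass for a difference in eGFP?

It would have to be comparable to the eGFP signal and also escape the control. Here, each variety has its own empty-vector leaves, given the same bacteria, vacuum and three days of incubation, so its native and damage-related background is measured directly. Chlorophyll emits mainly near 680 nm, well away from the detection window, and clarification removes much of it along with the membranes and scattering debris. Neutral buffer keeps eGFP fluorescent. Remaining pigment can absorb some light, but equal weights of same-aged leaves read through a shallow 50 μL layer should lose broadly similar fractions. With plenty of eGFP in A, and a third of that still a substantial amount, these effects are unlikely to erase or reverse a threefold difference.

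Variety A should therefore read clearly higher than B, and both should be above their empty-vector controls. Within the reader's linear range, A's background-subtracted signal should be roughly three times B's.

For the calculation, I'll subtract each variety's mean empty-vector reading, using the same gain and buffer volume per gram throughout. As an illustration, backgrounds of 100 units and readings of 3,100 for A and 1,100 for B give net values of 3,000 and 1,000. Expressed as fold over control, these would be 31 and 11, which gives the same ranking, although subtraction is the better measure of amount when backgrounds differ. With three plants each, the ratio will scatter around three, and A should come out as the better expresser.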